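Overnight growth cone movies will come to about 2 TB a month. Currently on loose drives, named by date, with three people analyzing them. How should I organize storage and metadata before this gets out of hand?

Put everything on one backed-up server, give each movie a permanent ID, and record it in a shared index. Ask your institution about managed storage first, budgeting for 24 TB a year plus analysis outputs. If that is too expensive or slow, an eight-bay NAS with 20 TB drives in RAID 6 gives about 120 TB, enough for three to four years. Use 10 gigabit Ethernet and enable snapshots.

RAID is not a backup, so add an automatic nightly copy in another building and archive finished experiments to tape or cold cloud storage, checking retrieval fees first. Test a restore quarterly.

I would set these rules:

- Separate raw data, analysis and scratch space. Make raw files read-only and keep their native format, which preserves acquisition metadata.
- Use one folder per session, with movie IDs such as 20250314_scope1_pos03. Keep conditions in the index, which makes corrections and blinding easier.
- Give each movie one row recording its path, operator, culture preparation, genotype, days in vitro, substrate, treatment and timing, channels, pixel size, frame interval and any reason for exclusion. Preparation matters because it identifies your biological replicates.
- Acquire to the microscope's local disk, then transfer automatically each morning, verifying checksums before deleting anything.
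- Give each analyst an output folder and keep code in Git. Save ROIs, tracks and parameters under the movie ID, and discard intermediate stacks you can regenerate.

A shared spreadsheet with dropdowns and an assigned analyst column is enough for three people. OMERO is better if you want visual browsing and someone can maintain it. If large movies open slowly, use Fiji virtual stacks or OME-Zarr working copies.

Start with new acquisitions this week, then migrate the loose drives, beginning with any that hold the only copy. Avoid renaming files within multifile datasets, since that can break their internal links, and keep the old drives until the backup is verified.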